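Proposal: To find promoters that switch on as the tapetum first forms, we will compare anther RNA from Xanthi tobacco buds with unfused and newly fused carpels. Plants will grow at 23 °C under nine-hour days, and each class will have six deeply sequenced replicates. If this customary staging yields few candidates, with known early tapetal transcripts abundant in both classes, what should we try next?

Review: Many would ask for more sequencing, but with six deep replicates and abundant marker transcripts, sensitivity is an unlikely limit.

I would look at the dividing line, which is drawn in one tissue to capture a switch in another. Where the tissue used for sorting is slow to change, the switch may already have happened in much of the supposedly earlier group, and the contrast shrinks. Your unfused class would contain tapetal cells, so the very genes you want could appear steadily expressed and be discarded.

Under this regime, carpel fusion trails the inner tapetum by about two days, and coincides more nearly with the outer one. The next attempt should therefore move earlier and abandon "unfused" as an anther stage. Section a run of buds, scoring carpels, inner tapetum and outer tapetum separately in each, and plot them against pistil length. Expect the inner layer by about 0.6 mm and the outer near 1.3 mm, although the latter figure is thinly supported. Use your own boundaries to collect three pools, with no tapetum, inner only and both layers, and seek the promoters by comparing the first two.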